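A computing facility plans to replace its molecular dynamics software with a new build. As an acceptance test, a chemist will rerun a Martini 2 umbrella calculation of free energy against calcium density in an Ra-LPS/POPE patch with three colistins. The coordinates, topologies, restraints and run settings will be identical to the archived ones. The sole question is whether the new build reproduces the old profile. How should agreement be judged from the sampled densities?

Compare the two profiles against their sampling uncertainty, using exactly the same analysis for both. Small rounding differences make trajectories diverge, so agreement has to be sought in distributions.

1. Each frame supplies a density ξ = N/(πr²), with N the smoothly switched calcium count in a membrane-spanning cylinder. Keep the archived switching function and radius, for example r = 1.2 nm.

2. Window i adds a known bias Uᵢ(ξ) to the molar free energy F(ξ). Assuming equilibrium sampling, its histogram follows Pᵢ(ξ) ∝ exp[−(F(ξ) + Uᵢ(ξ))/RT].

3. Taking logarithms gives F(ξ) = −RT ln Pᵢ(ξ) − Uᵢ(ξ) + Cᵢ. Overlap between neighboring windows fixes the relative offsets Cᵢ. Check overlap and convergence, discard the same equilibration period, and combine each build's windows by weighted histogram analysis.

4. Assuming the well is approximately quadratic near its minimum, F = k(ξ − ξ₀)² + c. Fit the stiffness k and preferred density ξ₀ over the same interval for both builds, and subtract c to align the curves.

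5. Identical inputs define the same F, so the expected difference between builds is zero. Estimate standard errors s from repeat runs or sufficiently long blocks. Independent variances add, giving each difference a standard error of √(s_old² + s_new²). Apply this to k, to ξ₀ and along the curve.

A further step would be needed if the purpose were to interpret differences between peptide loadings. Calcium depletion freezes the ions, core sugars and water of this Martini 2 membrane, and colistin moves the onset to milder depletion. Equal densities can then correspond to different physical states, so each window would need a mobility check.

Here, however, the inputs are identical and only reproduction is at issue. Any freezing belongs to the behavior that the new build should reproduce. Proceed with the ordinary comparison, and pass the build on this test when the curves and fitted parameters agree within sampling error.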